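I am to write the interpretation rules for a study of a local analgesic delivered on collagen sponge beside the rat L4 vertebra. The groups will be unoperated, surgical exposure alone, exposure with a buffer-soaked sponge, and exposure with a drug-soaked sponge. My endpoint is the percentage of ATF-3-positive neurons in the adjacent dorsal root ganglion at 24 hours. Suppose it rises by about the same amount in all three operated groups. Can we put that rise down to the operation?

One group gets the full exposure with nothing left in the wound. If ATF-3 climbs as high in those rats as in the implanted ones, the operation is sufficient to produce the rise.

I would hesitate if every operated rat carried a sponge. Agreement between drug and buffer groups would then leave surgery and implant tangled together. That matters for macrophages, since a buffer-soaked collagen sponge beside the rat spine raises their numbers in nearby ganglia and nerves at a week beyond what surgery produces, despite similar early ATF-3. But my question concerns ATF-3 itself, and the comparison that answers it is already in the design. I need no further group.

So the ordinary analysis will do:

1. I will confirm that the protocol specifies the same incision, muscle retraction and closure for all operated rats, with tissue collected at 24 hours.

2. I will have the slides coded and stained in batches that mix the groups.

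3. In evenly spaced sections, I will count neurons with a visible nucleus and record the percentage whose nucleus is ATF-3-positive. Each rat will contribute one value.

4. I will compare exposure alone with unoperated rats to estimate the effect of the operation.

5. I will compare buffer sponge with exposure alone, then drug sponge with buffer sponge, to see whether implant or drug adds anything. Each difference will have a confidence interval.

6. I will name the marker and the time point in the conclusion, so that it describes exactly what we measured.

If the pattern is as supposed, the rise is present without an implant, and the straightforward reading is correct. I will write that the operation raised ATF-3 at 24 hours, with no further increase detected from sponge or drug, and we will proceed with the four groups as planned.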